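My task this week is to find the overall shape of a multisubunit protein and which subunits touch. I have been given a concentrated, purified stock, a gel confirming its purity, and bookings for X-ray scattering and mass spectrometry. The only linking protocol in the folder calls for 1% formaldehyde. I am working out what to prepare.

That recipe belongs to cell fixation, where crowding probably holds proteins in place. My protein is free in solution and could aggregate within 10 minutes, appearing bigger and heavier than it is. I couldn't count on the peptide links to warn me, because most might remain plausible.

I'll order BS³, which tends to leave scattering intact for up to an hour at 1-10 mM. I'll make it fresh in amine-free buffer at pH 7.4 and begin near 1 mM. Multiplying that concentration by the mass in kDa and dividing by mg/mL gives my molar excess, which should be roughly 10-110. I'll stop aliquots at 10, 30 and 60 minutes with 50 mM Tris, pH 8. Should the order fail, I'll use 0.1% formaldehyde for 10-20 minutes and a 500 mM Tris quench.

These doses aren't established for every protein, so I need an untreated reference. I'll keep the earliest time point with enough linkage on a denaturing gel and no extra low-angle scattering after background subtraction.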